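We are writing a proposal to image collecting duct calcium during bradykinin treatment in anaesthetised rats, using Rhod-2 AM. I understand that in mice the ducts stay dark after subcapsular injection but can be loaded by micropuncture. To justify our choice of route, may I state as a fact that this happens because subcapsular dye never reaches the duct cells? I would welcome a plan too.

Check duct labelling in your rats first, and record through a vehicle injection, because the behaviour you describe is known from mice. Start with the mouse conditions of 10 µM Rhod-2 AM, infused by micropuncture at 5–10 nl/min for 15–20 minutes. Look for dye within the duct cells and for continuing flow.

You can say plainly that subcapsular delivery leaves mouse collecting ducts almost unlabelled, even with sulfinpyrazone, and that micropuncture loads them unevenly but adequately. Failure to reach the cells is only the probable reason. Micropuncture also swaps a bolus for a slow infusion, so its advantage could come from longer or greater exposure.

The vehicle recording matters because some mouse duct cells show unprovoked peaks of about threefold. Any similar activity in rats could pass for a bradykinin effect. Make the baseline as long as the treatment period and compare peak size and frequency with vehicle animals.

In the proposal, write that subcapsular dye "probably fails to reach the duct cells", and include the rat check as your first experiment.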